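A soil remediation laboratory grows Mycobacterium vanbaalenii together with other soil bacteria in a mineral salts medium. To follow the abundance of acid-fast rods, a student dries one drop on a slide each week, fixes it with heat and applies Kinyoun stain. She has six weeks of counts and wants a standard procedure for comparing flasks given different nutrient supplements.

A rod is counted only if it is deposited, survives rinsing and stains visibly. The count is thus proportional to abundance multiplied by retention and staining efficiency.

Heat alone gives poor retention, even with albumin. Albumin followed by heat and UV-C holds cells well, probably because the protein cross-links into a film, although that mechanism is unproven. Both ingredients are needed, and mineral medium lacks the protein, so try adding 0.5% bovine serum albumin to the sample. Spread 30–50 µL over a 1 cm circle, air-dry, heat at 65°C for 2 hours, and irradiate uncovered before staining.

Dose is irradiance multiplied by time, so seconds = 1,000 × dose in J/cm² ÷ irradiance in mW/cm². A starting dose of 2.1 J/cm² takes 600 seconds at 3.5 mW/cm². A closed cabinet's germicidal lamp needs at least 4 hours.

UV can also reduce staining efficiency, and this mixed culture needs its own validation. Run a triplicate time series with paper-shielded partners and a medium blank. Count 100 fields at 1,000× on coded slides, and choose the shortest exposure retaining plenty of well-stained rods.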